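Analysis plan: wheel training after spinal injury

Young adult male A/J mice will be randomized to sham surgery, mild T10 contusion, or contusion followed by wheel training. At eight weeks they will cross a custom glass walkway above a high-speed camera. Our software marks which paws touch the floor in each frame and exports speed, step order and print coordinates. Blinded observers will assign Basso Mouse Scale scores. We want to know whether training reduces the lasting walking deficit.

**Outcomes.** The primary outcome will be girdle support, the share of time spent on only the two forepaws or only the two hindpaws. Four-paw support will be secondary.

Step-order regularity and print position will be descriptive only. Uninjured A/J mice already place their paws abnormally and have a regularity index near 50%, whatever instrument films them. A mild contusion may barely move these measures, leaving no visible deficit for training to repair. Support patterns can still reveal redistributed weight when step order is irregular.

**Procedure.**

1. We will pilot sham and injured A/J mice at eight weeks and demote any measure on which they look alike. The evidence for our outcome ranking is narrow and comes from CatWalk, so it needs confirming on this walkway before we fix the outcomes.
2. Each group will contain about 16 × (SD/difference)² mice, for 80% power at two-sided α = 0.05. We will use the pilot SD and the smallest worthwhile training effect.
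3. We will confirm plantar stepping before recording, because footprint analysis depends on it. Mice that cannot step will be reported by group.
4. For each crossing, we will calculate support as 100 × frames on the specified paw combination / total frames analyzed. Each mouse will contribute the mean of at least three uninterrupted crossings.
5. We will compare untrained injured mice with concurrent A/J shams to establish the deficit, then compare the two injured groups. Tests will be two-sided, and improvement will mean movement toward the A/J sham value.
6. We will repeat these comparisons with speed as a covariate, since slower walking increases multi-paw support.
7. We will read the results alongside Basso scores. If an open-field deficit persists without a gait difference, we will report that the gait readout may be insensitive.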